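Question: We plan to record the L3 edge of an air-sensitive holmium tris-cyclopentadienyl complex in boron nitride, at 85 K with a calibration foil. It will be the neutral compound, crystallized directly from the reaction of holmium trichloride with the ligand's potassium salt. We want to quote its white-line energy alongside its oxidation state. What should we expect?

Best answer: Tying a peak position to one species is risky when a relative can appear in the same place. On antibody blots, for instance, a separately made protein identical to the tail of focal adhesion kinase passes for a cleavage fragment. Among holmium complexes, the 4f¹⁰5d¹ divalent form peaks only about 0.5 eV below the trivalent one, so reduced samples are easily misread.

That confusion requires both oxidation states to be candidates, however. Your synthesis only exchanges ligands on holmium(III). With no reduction step, there is no holmium(II) to hide in the peak.

Expect one trivalent white line near 8076 eV, depending on your calibration. Align the scans to the foil, find where the first derivative crosses zero, and report that energy for holmium(III).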